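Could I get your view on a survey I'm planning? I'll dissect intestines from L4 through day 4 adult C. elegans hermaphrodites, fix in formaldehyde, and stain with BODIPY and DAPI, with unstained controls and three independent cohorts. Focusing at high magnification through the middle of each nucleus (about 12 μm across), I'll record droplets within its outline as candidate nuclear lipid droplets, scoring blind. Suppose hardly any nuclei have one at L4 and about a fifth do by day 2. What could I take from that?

You could conclude that candidate nuclear lipid droplets are rare at L4 and become fairly common within the first two days of adulthood, provided your three cohorts agree.

I do wonder whether a cytoplasmic droplet could sit in a pocket of the envelope and look nuclear, but the geometry is on your side. At the middle of a 12 μm nucleus, you are about 6 μm from its top and bottom, whereas droplets are roughly a micron or two across and your focal depth is around a micron. One resting in a dent above or below would be out of focus, and one pressing in from the side would usually notch the DAPI outline. To explain your rise, deep invaginations would need to carry droplets into a fifth of these still young nuclei. An occasional miscall seems much more likely than that.

So I would run it as planned and report the percentage of midplane sections with a droplet, by animal and cohort. The timing would place their appearance alongside the onset of yolk production and reproduction.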